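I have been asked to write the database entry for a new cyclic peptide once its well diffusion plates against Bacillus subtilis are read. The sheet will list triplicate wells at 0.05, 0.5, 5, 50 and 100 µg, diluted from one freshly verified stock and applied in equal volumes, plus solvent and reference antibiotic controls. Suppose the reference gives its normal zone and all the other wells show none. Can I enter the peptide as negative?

The usual approach is to read no zone as no activity, and its flaw is that a heavy load alone can conceal an antibiotic. One cyclic depsipeptide inhibits Lysinibacillus sphaericus at a low dose but gives nothing at ten times its best dose. Why it does so, and how many other peptides do, is unknown. If my sheet held only the 50 and 100 µg wells, I would ask for dilutions before entering anything.

This sheet, however, runs down to 0.05 µg and covers more than three orders of magnitude. The low and middle doses that would expose that behavior are already there, and they are blank as well. No lower dose outperforms a higher one, so I have no active range to map and no reason to order intermediate doses. The reference zone also shows that the lawn can respond to an antibiotic.

The ordinary reading stands, limited to what was tested. I will enter "no activity against Bacillus subtilis at the tested doses from 0.05 to 100 µg per well in agar well diffusion," attach the conditions and close the record.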